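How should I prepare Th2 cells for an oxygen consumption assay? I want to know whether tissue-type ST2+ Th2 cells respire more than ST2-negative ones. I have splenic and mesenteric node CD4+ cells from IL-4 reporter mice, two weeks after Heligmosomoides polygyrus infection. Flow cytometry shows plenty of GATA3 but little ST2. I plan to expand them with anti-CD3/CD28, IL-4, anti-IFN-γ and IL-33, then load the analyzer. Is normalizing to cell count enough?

**Best answer:** Change the expansion first, or you will mostly measure respiration in ST2-negative cells. Infection has already primed your cells, and anti-CD3/CD28 reduces both the proportion and number that become ST2+, even with IL-33 present. Normalization cannot correct for growing the wrong population.

Seed total CD4+ cells in uncoated 12-well plates, using 1.2 mL per well at 0.5 million/mL in complete RPMI. Add 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, and culture for five days. Leave out anti-CD3/CD28, IL-4 and anti-IFN-γ.

Keep the normal arginine, about 1.1 mM. Withdrawing it, adding rapamycin or blocking polyamine synthesis during culture impairs development and changes which cells reach your assay.

The product will still be mixed, so sort ST2+ and ST2-negative Th2 cells before loading. GATA3 staining requires fixation, but the TSLP receptor can replace it for live sorting. Verify GATA3+ST2+FOXP3− identity on a fixed aliquot, then normalize respiration to viable cell count. Report the result as applying to tissue-resident-like cells, since actual residence is unproven.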